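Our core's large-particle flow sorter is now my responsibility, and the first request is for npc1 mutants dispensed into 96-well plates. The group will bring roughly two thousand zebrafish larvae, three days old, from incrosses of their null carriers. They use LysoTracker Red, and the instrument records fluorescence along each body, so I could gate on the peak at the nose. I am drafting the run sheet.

Loading straight after staining would defeat any gate I drew. Siblings start almost as bright as mutants and are three times as common. The useful difference appears as their olfactory placodes lose dye and the mutants' keep it.

So each rinsed batch gets **two dark hours in clean egg water at 28.5°C before loading**, with staining staggered to match the queue. I will gate above stained wild types once they have faded. I cannot assume this detector resolves placodes, so I will first genotype a sample of kept and rejected fish.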